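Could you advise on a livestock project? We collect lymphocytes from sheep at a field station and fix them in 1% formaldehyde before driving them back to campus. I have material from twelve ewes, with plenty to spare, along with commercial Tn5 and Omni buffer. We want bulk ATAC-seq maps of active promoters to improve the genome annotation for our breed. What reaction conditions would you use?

Most people would tagment at 37 °C, but on fixed nuclei that tends to sacrifice the promoter signal you need. Although 55 °C harms transcription start site enrichment in unfixed material, it can improve it roughly 1.5-fold after formaldehyde. Plan on half an hour at 55 °C, accepting more mitochondrial reads and marginally thinner enhancer coverage. This advice rests on limited human evidence, so split one ewe's nuclei between the two temperatures. If enrichment at known start sites improves and the mitochondrial share is affordable, use the hotter reaction for every animal.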